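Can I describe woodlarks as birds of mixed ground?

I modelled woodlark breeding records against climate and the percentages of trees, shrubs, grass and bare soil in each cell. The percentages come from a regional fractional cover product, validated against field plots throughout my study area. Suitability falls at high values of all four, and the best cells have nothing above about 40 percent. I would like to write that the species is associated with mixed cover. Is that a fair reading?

Yes, that is a fair reading, and you can interpret the response curves as usual.

Curves like yours need more caution when the layers are consensus scores, made by merging several classified maps. Such scores blend cover with agreement among the maps. Where the maps conflict, every class gets a modest value, so a species recorded there seems to avoid them all. With those layers, you would map each cell's largest class score and check whether suitable sites fall where it is low before saying anything about habitat.

Your layers, however, estimate fractional cover and were validated on the ground across the region you modelled. A cell with nothing above 40 percent is a real mixture, within the product's measurement error. Mapping the maximum would simply show that mixture again.

Report the curves with their uncertainty, state the cell size and cite the product's validation. You could write, "Woodlark suitability was highest in cells with mixed cover and declined where any one cover type dominated."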